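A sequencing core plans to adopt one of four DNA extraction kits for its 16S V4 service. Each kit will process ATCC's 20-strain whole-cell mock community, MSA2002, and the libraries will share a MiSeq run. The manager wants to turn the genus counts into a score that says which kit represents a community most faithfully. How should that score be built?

Start with how reads arise. If strain i has n_i cells with c_i 16S copies per genome, its expected share is E_i = n_i c_i / Σ(n_j c_j). Take the composition from the lot certificate and sum strains within each genus.

The observed share O also depends on how the vial departs from that calculation (v), on extraction efficiency (x), and on amplification and analysis (p). For each genus, O/E is therefore proportional to v × x × p. Scoring one mock charges that whole product to the kit.

That matters here. At least one lot of MSA2002 yields excess *Bacillus* in V4 data across extraction methods and pipelines, sometimes above 30% when about 6% is expected. Those methods recover the ZymoBiomics whole-cell mock reasonably well. Something particular to the ATCC material is probably responsible, but one ratio cannot separate three factors. And because shares sum to one, the excess depresses the other genera. A useful kit can thus score badly throughout the profile.

Changing kits varies x, but seeing whether a mismatch follows the material requires changing the material too. The procedure follows from this.

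1. Extract MSA2002 and another supplier's whole-cell mock in duplicate with each kit, making sixteen extractions.
2. Sequence and analyze them identically, and calculate O/E for every genus.
3. Investigate absent genera, which can reveal real faults in p. Standard V4 primers amplify *Cutibacterium acnes* poorly, for example.
4. If every kit severely distorts one mock in the same way, report the pattern and exclude that mock from scoring. Do not adjust lysis to cancel it.
5. Score what remains, for instance by averaging ½Σ|O − E| over extracts, with lower values being better.

The order is provisional, since nobody knows which mock better predicts accuracy in specimens. The core should order the second mock and score both, using it alone if all four kits greatly inflate ATCC's *Bacillus*.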